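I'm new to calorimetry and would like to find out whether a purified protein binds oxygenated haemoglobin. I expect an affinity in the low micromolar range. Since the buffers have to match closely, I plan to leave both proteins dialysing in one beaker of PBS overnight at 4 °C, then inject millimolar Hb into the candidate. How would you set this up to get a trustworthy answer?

The most important change is to include a reductant in that beaker. Without one, overnight dialysis can leave a true binding pair unable to interact, despite the cold. This happens with human Hb and one form of the receptor HpuA, and you shouldn't count on your candidate being different. Oxidation of either protein is a possible but untested explanation, so treat both alike. This recipe rests on practical use rather than a documented controlled comparison.

1. Bring Hb to 1.3 mM tetramer and the candidate to 130–200 μM.
2. Dialyse both overnight at 4 °C in excess PBS with 1 mM β-mercaptoethanol.
3. Inject Hb into the candidate at 25 °C.
4. Repeat with only dialysate in the cell and subtract the result, because Hb tetramers dissociate as they are diluted and contribute heat effects.

Should your candidate depend on disulphide bonds, skip both dialysis and reductant. Gel-filter the two proteins into PBS and go straight to injecting 600–800 μM candidate into 20–40 μM Hb, with candidate into buffer as your blank.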